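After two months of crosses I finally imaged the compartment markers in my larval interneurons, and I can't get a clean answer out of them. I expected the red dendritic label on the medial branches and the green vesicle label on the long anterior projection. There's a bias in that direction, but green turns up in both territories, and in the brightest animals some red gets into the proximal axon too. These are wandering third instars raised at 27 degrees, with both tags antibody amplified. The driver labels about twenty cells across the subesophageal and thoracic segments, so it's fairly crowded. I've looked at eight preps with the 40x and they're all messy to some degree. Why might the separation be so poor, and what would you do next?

Overexpression is the likeliest cause, and the bias you see is probably real. Gal4 is strong at 27 degrees, the markers have accumulated for days, and amplification makes faint spillover look substantial. Red entering the axon in the brightest animals fits that well.

The green may have two further explanations. Many larval interneurons have real output sites on their dendrites, and with twenty cells labeled, one cell's terminals may overlap another's medial branches.

I'd repeat the same cross at 22 to 25 degrees, fix for about twenty minutes in 4% formaldehyde, and image native fluorescence at 63x without saturation. Amplify a few siblings for comparison. Measure the background-subtracted green to red ratio in both territories in about ten animals. Try that on your eight existing stacks first: better separation in dimmer animals supports overexpression.

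If medial green fades relative to the anterior signal, it was spillover. If discrete puncta remain, compare them with identically processed reporter larvae lacking Gal4, since the DenMark, Syt-eGFP stock can give stray subesophageal green in adults, though whether it does in larvae is uncertain. Check puncta that exceed that control with Brp-short, which marks active zones more specifically. Then use flip-out clones carrying a presynaptic marker to distinguish mixed branches from overlapping cells. Before spending months on those stocks, look for your neurons in the first instar EM reconstruction, where inputs and outputs may already be mapped.

A mainly dendritic medial arbor with some outputs would be an ordinary, reportable result.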